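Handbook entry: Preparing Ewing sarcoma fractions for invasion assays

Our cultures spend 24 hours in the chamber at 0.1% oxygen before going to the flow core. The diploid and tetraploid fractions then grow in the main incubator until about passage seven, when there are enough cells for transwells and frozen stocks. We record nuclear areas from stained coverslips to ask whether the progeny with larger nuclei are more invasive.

It is customary to use the chamber's diploids as the control, but their nuclei can enlarge during expansion until they resemble the tetraploids'. The assay would then lack a normal baseline.

1. Sort both fractions from an unexposed flask too, and passage everything together. Never-hypoxic diploids should keep their size, making them the essential control.
2. Gate with a cell cycle reporter and check purity. Diploid G2/M cells share tetraploid G1 DNA content, and contaminating tetraploids can mimic conversion.
3. Image all fractions and parental cells after sorting, every second passage, and on assay day. This shows which cultures change.
4. Compute log2(area / median of same-passage unexposed diploids), because an enlarged denominator masks enlargement.
5. Repeat DNA cytometry on every fraction before seeding, since tube labels describe only the sort day. If you need exposed cells that remain diploid, use verified early passages.
6. Record exposure and passage with each result, because behavior may depend on both.
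7. Repeat with independent sorts, because evidence for the drift covers just one line.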